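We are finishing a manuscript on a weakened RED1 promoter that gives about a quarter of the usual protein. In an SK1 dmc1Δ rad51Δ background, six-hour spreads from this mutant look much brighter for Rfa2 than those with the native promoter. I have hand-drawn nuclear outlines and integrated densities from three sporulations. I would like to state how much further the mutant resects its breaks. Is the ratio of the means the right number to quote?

Some of the RPA on a meiotic spread does not report resected DNA. It lies in large, DAPI-poor clumps that are common even in rad50S cells, where breaks form but remain unresected. Lowering Red1 makes these more frequent in your background, so your ratio is likely to be inflated. Quarter-level Red1 also truly lengthens resection, which makes the inflation easy to overlook.

Rest the manuscript's claim on a Southern blot at a hotspot. Break fragments smear downward as they are resected, and extensive resection eliminates restriction sites, giving species above the parental band. For each lane, calculate (signal in those species ÷ total lane signal) and subtract the zero-hour value. Determine break levels independently, expecting roughly 70–80% of normal.

To keep the microscopy as supporting evidence, redo it as follows.

First, put both promoters into rad50S and process all four strains together. Unsporulated or break-free cells are not enough, since aggregation might require meiosis or breaks. Co-stain Zip1, accept only positive nuclei, and check spindle separation. Your mutant fails to arrest, so six hours may be too late.

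Next, keep your outer outlines but add a chromatin mask with its holes unfilled. On the rad50S images, decide how large and how DAPI-poor an object must be to count as a clump. Apply that definition with genotypes hidden. Avoid judging by brightness alone, because hyper-resected tracks are bright too.

Then report three things for no fewer than 100 nuclei per strain: the percentage containing clumps, clump intensity as a share of the whole spread after subtracting background from both, and chromosomal intensity outside clumps less retained area times background per pixel. Discarding clumpy nuclei would filter your strains unequally, so leave them in.

Finally, verify that the correction brings rad50S close to baseline and that the difference persists under other sensible cutoffs. Otherwise, omit the imaging argument. State that the clumps' nature is unknown and that masking has not been validated for measuring resection.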